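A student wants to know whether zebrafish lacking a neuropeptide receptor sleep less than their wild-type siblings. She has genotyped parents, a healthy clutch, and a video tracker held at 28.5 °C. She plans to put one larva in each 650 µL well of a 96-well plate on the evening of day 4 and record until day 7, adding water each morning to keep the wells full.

**What should she change?** She should fill the wells to the rim, dry the rims, press optical qPCR film around every well, and leave it closed throughout. Despite the apparent oxygen risk, larvae show no evident harm.

**Why isn't adding water enough?** Salts concentrate between refills, then drop abruptly, and each visit disturbs the fish. Behavior is reportedly stronger under film, though the benefit is unquantified and salinity is an untested explanation.

**Which wells should she exclude?** She should drop any with leaks or bubbles, which can confuse tracking, and load spare larvae to compensate.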